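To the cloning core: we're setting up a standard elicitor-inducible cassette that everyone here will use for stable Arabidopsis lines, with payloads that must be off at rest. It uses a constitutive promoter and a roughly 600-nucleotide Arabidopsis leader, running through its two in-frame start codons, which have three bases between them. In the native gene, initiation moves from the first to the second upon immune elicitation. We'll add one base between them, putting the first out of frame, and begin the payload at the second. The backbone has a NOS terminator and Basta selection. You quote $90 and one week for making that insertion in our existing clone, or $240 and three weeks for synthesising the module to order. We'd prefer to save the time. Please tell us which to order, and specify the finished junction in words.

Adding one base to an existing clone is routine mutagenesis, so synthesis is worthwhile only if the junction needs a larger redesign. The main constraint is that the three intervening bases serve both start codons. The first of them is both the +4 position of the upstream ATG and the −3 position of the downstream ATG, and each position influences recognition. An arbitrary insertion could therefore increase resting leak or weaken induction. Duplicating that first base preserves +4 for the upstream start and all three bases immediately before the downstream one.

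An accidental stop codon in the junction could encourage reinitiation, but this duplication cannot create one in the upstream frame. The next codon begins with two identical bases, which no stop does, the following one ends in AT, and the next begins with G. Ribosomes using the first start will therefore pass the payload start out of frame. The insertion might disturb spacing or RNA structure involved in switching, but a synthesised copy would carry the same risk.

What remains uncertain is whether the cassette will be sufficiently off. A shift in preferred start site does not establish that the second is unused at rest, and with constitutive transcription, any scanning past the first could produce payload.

The junction therefore needs something that reduces that scanning, since a frameshift only changes what captured ribosomes make. A strong Kozak context at the first ATG is the natural remedy. Whether it would suffice, or would abolish induction, cannot be worked out from scanning rules and had to be determined by experiment. The frameshift alone leaks, and so does a stronger context alone or a longer gap alone. A strong context together with about 15 extra bases can remove visible resting expression while leaving induction intact. That is a narrowly established recipe, so the length is a starting point.

This is the larger redesign that justifies the $240 synthesis, and two extra weeks are small beside the months needed to remake stable lines. The finished junction should read as the whole leader, with its last few bases made an adenine-rich Kozak context with A at −3, then the first ATG, the three native bases plus the added one, five histidine codons, and the second ATG beginning the payload. That leaves 19 bases between the starts, keeping the first out of frame.

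The longer sequence should be checked for any new ATG or any stop in the upstream frame before the payload. Before distribution, a luciferase version should be measured in stable lines with and without elicitor.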